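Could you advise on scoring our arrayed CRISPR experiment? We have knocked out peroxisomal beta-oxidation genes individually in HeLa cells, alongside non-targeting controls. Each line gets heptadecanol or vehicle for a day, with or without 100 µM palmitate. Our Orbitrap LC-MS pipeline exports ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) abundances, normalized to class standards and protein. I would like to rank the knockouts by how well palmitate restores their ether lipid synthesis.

The customary score, total labeled ether lipid relative to control, would distort your ranking. Palmitate can almost fully restore mutant ether PE while leaving mutant ether PC flat and markedly reducing control ether PC. Totals therefore dilute recovery and shrink your denominator.

Rank on PE(O-39:7) instead. Subtract each matched no-heptadecanol abundance, then calculate each knockout's gain with palmitate. Compare its final level with both untreated and supplemented controls. Give PC(O-37:4) its own secondary column. Support for this pattern covers only one HeLa dose and time, so confirm hits with other labeled ether PE species.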